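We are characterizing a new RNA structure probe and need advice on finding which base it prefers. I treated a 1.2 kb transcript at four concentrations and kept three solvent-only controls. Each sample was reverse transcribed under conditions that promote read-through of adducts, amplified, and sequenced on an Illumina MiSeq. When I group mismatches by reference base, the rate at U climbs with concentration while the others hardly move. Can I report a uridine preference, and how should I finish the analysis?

Yes, your grouped rates support that reading. A rise at U is ambiguous when RNA itself passes through R9.4.1 nanopores and is called with Guppy. There, U is the weakest call and can collect extra errors even when the modification is on C. You sequenced cDNA on a MiSeq, so neither that pore nor that caller touched your data. Your extra mismatches arise when reverse transcriptase miscopies an adduct, usually at the affected nucleotide.

Finish in the standard way:

1. Trim adapters, mask primer sites and discard low-quality calls.
2. Express all alignments in the orientation of the transcript.
3. For each reference base, divide total mismatches by total matches plus mismatches.
4. Subtract the corresponding mean from the solvent controls.
5. Plot all four differences against concentration, showing the spread among controls.

If the U increase clearly exceeds that spread, report uridine as the main detected target. The word "detected" matters because adducts that the enzyme copies correctly leave no mismatch.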